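Dear colleague,

The protein MPP8 can pile up at a stretch of DNA just as HUSH, the silencing complex it is used to track, is leaving. It has another partner and binds there without HUSH. Only by measuring the defining subunit, TASOR, can you see the loss.

Microbiologists meet something similar when they give mice Staphylococcus aureus and identify what grows by seven conserved genes. Purchased mice may already carry a strain that matches at all seven, so failed colonisation can pass for success. In both cases a label is trusted to have one owner, and a second owner swells the total.

Now to your project.

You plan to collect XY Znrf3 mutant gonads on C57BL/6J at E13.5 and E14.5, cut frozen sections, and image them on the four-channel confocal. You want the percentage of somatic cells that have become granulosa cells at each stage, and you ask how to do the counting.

The customary definition, Foxl2 without Sox9, is also a label with two owners. Just as MPP8 stands for HUSH, it stands for granulosa cells, while your resident bacteria are the supporting-like cells. These normally sit near the rete, but in this mutant they expand, express Foxl2 and appear to extend into the poles. Even with rete and interstitium excluded, you would overstate differentiation, by an amount not yet measured in sections.

Stain Foxl2, Sox9 and Pax8, with Nr5a1 to outline the somatic tissue. Set the Pax8 cutoff from negative-control background, because the Foxl2-rich supporting-like cells are the faintest. Count both poles, the centre and the mesonephric border, and give the percentage with and without Pax8-positive cells.

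Unlike the HUSH people, though, you have no defining marker. Pax8 occurs in other cells, and weak expressers can escape it. Call your figures provisional until you have counted the types by single-cell RNA sequencing of individual gonads.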